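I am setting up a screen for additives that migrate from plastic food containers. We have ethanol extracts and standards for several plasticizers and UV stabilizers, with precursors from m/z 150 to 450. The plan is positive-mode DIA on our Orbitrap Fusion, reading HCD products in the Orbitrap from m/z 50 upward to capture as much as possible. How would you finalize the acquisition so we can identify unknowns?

Scanning from 50 is customary, but on a Fusion it can sacrifice the large fragments of additives above m/z 250. Detection tends to fade beyond about five times the scan's lower bound.

Begin at 85 instead, giving useful coverage to around 425. Cover small diagnostic ions with a second run from 50, restricted to precursors below 250.

Not every lab sees this effect. Inject your heaviest stabilizer at both settings, changing nothing else, and compare the raw intensities of its large fragments. Stronger signals at 85 support making the switch.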